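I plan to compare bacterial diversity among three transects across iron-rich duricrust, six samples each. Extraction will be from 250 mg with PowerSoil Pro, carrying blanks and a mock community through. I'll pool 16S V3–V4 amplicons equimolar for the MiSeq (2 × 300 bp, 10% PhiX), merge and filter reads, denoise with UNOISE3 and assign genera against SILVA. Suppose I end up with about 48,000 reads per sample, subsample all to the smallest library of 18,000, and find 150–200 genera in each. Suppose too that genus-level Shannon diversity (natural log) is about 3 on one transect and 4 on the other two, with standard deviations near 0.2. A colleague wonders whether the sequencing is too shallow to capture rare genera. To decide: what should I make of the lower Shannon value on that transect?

Shannon diversity weights genera by relative abundance, so those rare enough to be missed contribute very little. At 18,000 reads, a genus at 0.1% yields about 18 reads, and even one at 0.02% is detected about 97% of the time. If 200 unseen genera together made up 0.5% of a community, they would add only roughly 0.04 to the index. That is far short of a gap of 1, and all transects were subsampled to the same depth. Deeper sequencing would lengthen the genus lists without changing this comparison.

The gap is about five standard deviations, and each transect mean has a standard error near 0.08. Values of 3 and 4 correspond to about 20 and 55 equally abundant genera. Since observed richness is similar throughout, the difference lies mainly in evenness.

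We should report that this transect has lower genus-level diversity because a few genera dominate it more strongly. Keep the planned depth, plot the six values per transect, and use the abundance table to identify the dominant genera.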